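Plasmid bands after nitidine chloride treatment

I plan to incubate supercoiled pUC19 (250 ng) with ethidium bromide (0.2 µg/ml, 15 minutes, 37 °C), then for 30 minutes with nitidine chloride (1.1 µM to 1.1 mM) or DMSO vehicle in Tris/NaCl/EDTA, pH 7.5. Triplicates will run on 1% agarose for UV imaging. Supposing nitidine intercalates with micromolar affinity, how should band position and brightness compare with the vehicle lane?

Expect the bands to become dimmer and to run more slowly than the vehicle band as nitidine increases. The 1.1 µM lane should look much like vehicle, with clear changes appearing at roughly tens of micromolar and above.

Brightness falls because ethidium fluoresces strongly when intercalated, and nitidine competes it out of the DNA. Migration slows because intercalation unwinds the helix, removing the negative supercoils that keep the plasmid compact, while the bound cation lengthens the DNA and offsets some of its charge. The shift need not keep growing, since heavy loading can introduce positive supercoils and some drug will dissociate during the run.

Ethidium also intercalates, so could it have relaxed the plasmid already? At 0.2 µg/ml it is about 0.5 µM. Assuming a 20 µl reaction, your DNA is roughly 19 µM in base pairs, giving at most one ethidium per 40 base pairs. That removes roughly five of the plasmid's fifteen or so supercoils, leaving room for nitidine to act. The vehicle lane receives the same ethidium, so this modest unwinding is part of your baseline and cannot create a trend with nitidine dose.

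The same amounts explain the weak response at the bottom of the series, where there is too little nitidine to occupy many sites. Compare each lane with vehicle on the same gel at one unsaturated exposure, and look for progressive fading with retardation.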